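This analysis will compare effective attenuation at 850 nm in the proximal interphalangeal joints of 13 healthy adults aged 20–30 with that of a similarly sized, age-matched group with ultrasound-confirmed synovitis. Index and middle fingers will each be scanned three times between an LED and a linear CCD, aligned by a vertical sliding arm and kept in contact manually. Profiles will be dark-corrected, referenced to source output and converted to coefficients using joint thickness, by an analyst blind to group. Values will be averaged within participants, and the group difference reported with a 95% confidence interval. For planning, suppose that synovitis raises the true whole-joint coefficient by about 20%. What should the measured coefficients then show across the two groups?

Contact is maintained by hand, so pressure, alignment and tremor will alter the light collected from scan to scan. However, the coefficient depends on the logarithm of transmission, which makes it fairly forgiving. Taking a rough effective attenuation of 0.2 per mm and a joint 18 mm thick, the attenuation exponent is about 3.6. A 20% rise adds about 0.7, halving the transmitted light at the same thickness. By comparison, a 10% intensity error from handling shifts the coefficient by only about 3%, and averaging six scans brings that down to roughly 1–2%. To mimic or erase the effect, handling would have to produce a nearly twofold intensity difference consistently between groups, which is implausible with the same guided arm and procedure.

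The measured coefficients should therefore be higher in the synovitis group, by something approaching 20%. Fixed light losses included in the source reference may make the percentage somewhat smaller. The width of the confidence interval will mainly reflect real differences between people. If the between-person standard deviation is roughly 10%, then 13 participants per group gives a 95% interval of about eight percentage points either side of the difference, comfortably excluding zero for an effect of this size.

A positive difference with an interval above zero will be read as greater effective attenuation at 850 nm in the inflamed joints.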